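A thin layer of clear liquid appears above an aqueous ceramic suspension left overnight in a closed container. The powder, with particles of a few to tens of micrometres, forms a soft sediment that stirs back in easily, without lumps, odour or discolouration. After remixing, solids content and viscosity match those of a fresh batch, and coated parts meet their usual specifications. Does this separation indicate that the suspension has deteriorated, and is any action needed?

No, this is ordinary settling, and the suspension is fine to use. The only action needed is to remix it before use, as you already do.

Ceramic particles of a few to tens of micrometres are too large for Brownian motion to keep them suspended, so they sink and leave clear liquid above, even in a well-made batch. A soft sediment that stirs back easily shows that the separation is reversible. Your matching solids content, viscosity and coated parts are the best evidence that nothing important has changed.

Stir the clear layer back in, since pouring it off would raise the solids content and remove some of any dissolved binder or dispersant. Reach the bottom and corners of the container, where the coarsest particles collect, and mix gently enough to avoid drawing in air. A few minutes is usually enough for a small batch, and a spatula drawn across the base will tell you whether any sediment remains. Keep the lid tight between uses so that dried flakes do not form on the rim and fall in.

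Settling starts again as soon as mixing stops, well before a clear layer is visible. During a long coating session, give it a quick stir before each part or withdrawal, or keep it slowly agitated, so that the first and last parts get the same mixture. If daily remixing becomes a chore, leaving the container on slow rollers is a convenient alternative. I would not add a suspending agent just to prevent the layer, because that could change the flow of a formulation that already works.

You would only need to look again if the sediment became hard to redisperse, or if the remixed viscosity or coating results began to drift. Until then, your usual checks are enough.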